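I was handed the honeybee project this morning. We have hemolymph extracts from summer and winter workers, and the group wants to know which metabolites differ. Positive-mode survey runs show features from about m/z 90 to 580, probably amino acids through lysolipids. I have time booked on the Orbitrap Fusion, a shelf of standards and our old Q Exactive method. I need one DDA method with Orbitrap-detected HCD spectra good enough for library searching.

The usual move would be to copy the Q Exactive's first mass of 50, but a Fusion detects fragments poorly once they exceed about five times that setting. I would be weakening spectra for precursors over roughly 250. The fifteenfold rule promises coverage to 750, which is around three times too generous.

I'll enter a fixed first mass of 85 instead. That should carry me to about 425, with no sharp cutoff. If I need something much heavier, I'll divide that fragment's m/z by five and try the result. The biggest lysolipids might need their own scan with a higher start.

The price is everything under 85, including the fragments at 70, 72 and 84 that help identify amino acids. Proline matters in bees, so I'll add an injection from 50 for precursors under about 250 and validate that split too.

I shouldn't take the ratio on trust. Its basis is thin, other labs have had mixed results, and 85 is only a working compromise. I'll run proline, adenosine and a lysolipid standard at 50, 70, 85 and 100 with identical collision energy and ion filling. I want the absolute intensities of the large fragments and remaining precursor. Anything that comes back as I raise the start was being lost to the scan range. I'll keep the lowest value that retains what I need.

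Collision energy has to wait until then, since missing heavy ions look just like overfragmentation and I could end up adjusting the wrong thing. I'll begin with stepped normalized energies of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak.

Finally, I'll plot my spectra head-to-tail against references over the range they share. The heavy compounds get their own review, because good amino acid matches could conceal poor lipid spectra.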